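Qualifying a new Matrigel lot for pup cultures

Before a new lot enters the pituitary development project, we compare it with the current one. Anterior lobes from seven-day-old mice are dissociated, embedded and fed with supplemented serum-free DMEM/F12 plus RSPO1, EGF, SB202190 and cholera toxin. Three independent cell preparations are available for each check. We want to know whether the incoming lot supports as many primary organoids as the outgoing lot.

The usual approach uses one medium throughout, which misleads when a rich adult recipe suppresses neonatal cells and masks an age difference. Here, all donors are pups and the medium already suits them, so proceed normally.

1. Split each preparation between lots at 10,000 cells per dome, so donor variation cancels.
2. Feed with the listed medium and count on the same day before passaging, so only the lot differs.
3. Calculate each preparation's new-to-old yield ratio, because preparations are the independent units. Accept the lot if the ratios meet your preset tolerance.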